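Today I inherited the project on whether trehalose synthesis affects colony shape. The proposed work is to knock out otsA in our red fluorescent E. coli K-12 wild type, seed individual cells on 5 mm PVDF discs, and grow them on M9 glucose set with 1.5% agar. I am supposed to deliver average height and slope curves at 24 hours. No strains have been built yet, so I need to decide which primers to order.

I need primers for *fliC* too. My instinct was that stiff agar would prevent swimming, but the cells will be on PVDF, where flagella can still carry them around. The resulting misshapen, inconsistent colonies could bury a modest phenotype. I'll make ΔfliC first as my reference, then add ΔotsA. Since I'm not studying flagellar function, that is acceptable, and *flu* and *fimA* can remain. The fix has little testing across conditions, so I'll image it alongside wild type after a day and require round outlines and matching profiles before averaging.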